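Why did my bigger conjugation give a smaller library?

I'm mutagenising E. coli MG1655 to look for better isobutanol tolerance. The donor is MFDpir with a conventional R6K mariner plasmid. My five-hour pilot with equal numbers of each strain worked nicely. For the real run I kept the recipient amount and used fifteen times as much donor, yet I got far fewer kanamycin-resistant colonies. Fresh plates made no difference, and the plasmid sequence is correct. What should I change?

Your extra donors are probably killing the recipients. MFDpir transfers DNA with RP4 machinery. Natural RP4 makes an entry-exclusion protein, TrbK, in each new host, which discourages further mating. Conventional suicide plasmids omit it, leaving cells open to repeated engagement and death. This is called lethal zygosis.

Returning to 1:1 and pooling several matings is a reasonable stopgap. To get more from each mating, **make the delivered DNA express trbK**.

1. Clone trbK behind an E. coli promoter and ribosome-binding site. The cassette takes only a few hundred bases. It belongs on the mobilised plasmid, as a copy left in the donor cannot shield MG1655.

2. Place it between the transposon ends for the arrangement known to work. It will stay in your mutants and may alter fitness or hinder later RP4 matings. If that matters, compare it with a backbone copy, whose protection should be brief and remains unproven.

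3. Make sure the DNA survives arrival. MG1655 has EcoKI, so remove or methylate its sites, and avoid targets of any active CRISPR system. A cell that destroys the plasmid makes no TrbK but still faces the donors.

4. Set up old and new plasmids at 1:1, 10:1 and 15:1 in triplicate, plus recipients alone. Keep recipient input and the five hours constant. Editing benefits above 10:1 are untested.

5. Plate without diaminopimelate to remove donors, with and without kanamycin. Calculate survival as total viable recipients divided by the recipients-alone count. A decline with donor excess that trbK reverses supports the diagnosis. Pick the condition with the most resistant cells per mating, because the resistant fraction can look excellent when most cells have died. Reduce ratio or time if survival stays poor.

6. Only then adjust transposase expression, since protection alone may merely stop the decline. Verify the improvement by sequencing and counting distinct insertion sites.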